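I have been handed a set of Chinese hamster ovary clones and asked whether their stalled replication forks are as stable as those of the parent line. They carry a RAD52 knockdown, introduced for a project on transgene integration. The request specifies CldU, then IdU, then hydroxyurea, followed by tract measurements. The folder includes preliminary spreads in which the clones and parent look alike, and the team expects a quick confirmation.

What would equal lengths actually tell me? The antibody needs only one labelled strand, so a reversed arm that has lost the other could pass as protected. With RAD52 reduced, I have to allow for that. I need S1 nuclease to destroy the leftover single strand before I spread anything.

I will start with four hours of 2 mM hydroxyurea, checking by neutral comet that breaks have not appeared. Each line gets unstalled, stalled, and stalled plus 50 µM mirin conditions, all in paired dishes. I will permeabilise for 5–10 minutes in buffered 0.5% Triton X-100 and wash into zinc-containing S1 buffer at pH 4.6. One dish gets 20 U/mL S1 for 30 minutes at 37°C, while its twin gets buffer. Then I wash, scrape, pellet and spread.

My key comparison is digested clone against digested parent. An IdU deficit that emerges there and disappears with mirin would suggest degradation. Gaps are also cut, so I will check nascent DNA exposure by native staining after a 20-minute IdU pulse. The supporting evidence is thin and comes from fibroblasts, so I cannot assume an effect here.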